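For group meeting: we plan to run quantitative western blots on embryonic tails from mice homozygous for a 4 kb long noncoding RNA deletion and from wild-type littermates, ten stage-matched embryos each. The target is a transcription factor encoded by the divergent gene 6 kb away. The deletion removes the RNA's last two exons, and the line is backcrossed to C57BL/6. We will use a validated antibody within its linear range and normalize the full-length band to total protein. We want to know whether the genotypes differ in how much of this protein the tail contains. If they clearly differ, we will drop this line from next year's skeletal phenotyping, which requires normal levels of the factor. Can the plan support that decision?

The first thing that comes to mind is that a 4 kb deletion so close to another gene could remove an enhancer, so a change in the protein needn't have anything to do with the RNA. But what does the decision depend on? The skeletal work needs normal levels of the factor, and the line fails that requirement whether the cause is lost RNA or lost regulatory DNA. The same goes for linked variants that survived backcrossing, since they would travel with the deletion into the phenotyping animals.

Could the deletion alter the protein so that the antibody misreads it? The genes point away from each other, so the RNA's last exons lie on the side away from the factor's coding sequence. The epitope should be intact, and you're measuring the full-length band with a validated antibody in its linear range.

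Then there's the tissue itself. Transcription factors can change quickly in the developing tail, so a delay could pass for a genotype effect, but you're matching stages and using littermates. Mutant tails might contain fewer expressing cells, and a blot can't distinguish that from less protein per cell. Still, either would mean an abnormal amount of the factor for that much tail. Normalizing to total protein also avoids relying on a housekeeping protein that might itself shift.

What about noise? If embryos vary by, say, 20%, ten per group gives a standard error on the difference of about 9%, so a change of around 30% should show. A subtle one could be missed, which would matter if you were using a null result to certify the line as normal. Your rule, though, is to drop it on a clear difference, and that is what this design can detect.

So yes, the plan supports that decision, and I'd run it as it stands.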